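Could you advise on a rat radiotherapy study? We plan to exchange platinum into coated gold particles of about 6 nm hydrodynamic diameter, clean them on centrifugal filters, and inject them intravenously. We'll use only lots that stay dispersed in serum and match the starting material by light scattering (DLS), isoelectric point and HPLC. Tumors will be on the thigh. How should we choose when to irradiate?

Most people would ask about aggregation in blood, which your serum test already screens for.

I'd look instead at putting a borderline-sized material through steps that can sort by size. When the body also sorts sharply at that size, a slight shift can mean a much longer stay.

Your particles are at the renal limit of roughly 6–8 nm. Reprocessed gadolinium particles in this range can clear hours later than their parent, probably because the smallest are lost. For gold this is only a suspicion, but the starting material's timing could have you sensitizing healthy leg.

Don't take your matching lot tests as evidence of matching kinetics. Run both materials by Taylor dispersion analysis, since DLS may not register 1–2 nm. Then, at the treatment dose, measure gold and platinum in blood, tumor, thigh muscle and clearance organs. Use at least three rats per material at 1, 4 and 24 hours, 7 days, and any established interval. Irradiate once blood and muscle levels have dropped, while tumor content is still high.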